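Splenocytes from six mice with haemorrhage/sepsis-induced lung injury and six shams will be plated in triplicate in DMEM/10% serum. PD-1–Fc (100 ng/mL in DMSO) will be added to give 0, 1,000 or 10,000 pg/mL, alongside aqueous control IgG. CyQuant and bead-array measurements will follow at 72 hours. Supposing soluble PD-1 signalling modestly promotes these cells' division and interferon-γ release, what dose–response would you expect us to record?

Let's start with what each well receives besides protein. Our stock is 100 ng/mL, or 100,000 pg/mL, so reaching 1,000 pg/mL takes a 1:100 dilution and reaching 10,000 takes 1:10. That gives us 0%, 1% and 10% DMSO across the series, and intermediate dilutions in medium won't change those figures. The IgG is aqueous, so subtracting it cancels none of the solvent effect. Shams get the same DMSO, but injured and resting cells needn't tolerate it equally.

How much does that matter? Primary lymphocytes generally tolerate about 0.1%. Over 72 hours, 1% can dampen division and cytokine release enough to offset a modest stimulus, and 10% will kill most cells.

We might also wonder whether the fusion protein itself causes apoptosis. At no more than 10 ng/mL, and with signalling assumed to be stimulatory, that is unlikely to rival the solvent. Dead cells could leave some DNA for CyQuant to detect, but that would only soften the apparent fall.

So we should expect a flat or reduced response at 1,000 pg/mL, then a marked drop in CyQuant signal and interferon-γ near the floor at 10,000 pg/mL, in both groups. It would look like inhibition by PD-1 even though the true effect is stimulation. Before running this, we should make up fresh protein in PBS with carrier albumin, since neat DMSO may also denature it, match the Fc control and buffer across doses, and include a viability stain. Only then could we expect to see the modest rise.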